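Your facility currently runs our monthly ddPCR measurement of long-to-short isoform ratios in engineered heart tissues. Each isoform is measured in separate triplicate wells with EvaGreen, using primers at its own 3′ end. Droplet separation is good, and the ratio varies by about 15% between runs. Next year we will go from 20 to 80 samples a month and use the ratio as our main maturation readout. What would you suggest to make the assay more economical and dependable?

We would suggest moving to one duplex probe assay, run in duplicate. Measuring both isoforms in the same well cancels loading error, and 80 samples would need 160 wells instead of 480, which should comfortably repay the probes.

1. Before ordering, we would check stranded RNA-seq for starts inside your gene. An antisense promoter, as in mouse cardiac Trdn, can also drive a sense RNA that 3′ primers count as the long isoform. If your gene has such an RNA, we would move the forward primer upstream of that promoter and span a junction the short isoform lacks.
2. We would add FAM and HEX probes to your existing amplicons where possible, starting at 900 nM primers and 250 nM probes, with a 55 to 65 °C annealing gradient.
3. To locate the 15% variation, we would compare one cDNA pool across three runs with fresh reverse transcriptions of one RNA. If reverse transcription dominates, your duplicates should start at that step.
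4. RNA input, enzyme and priming should stay fixed, with an RNA integrity cutoff, since the two ends may be affected differently.
5. We would aim for at least 500 positive droplets per sample for the rarer isoform, giving under 5% counting error, without saturating the other.
6. Every plate should carry aliquoted immature and mature reference RNAs and a no-template control.
7. Before switching, we would run about 20 samples both ways to measure any offset.

If the isoforms differ too much in abundance to share a dilution, separate EvaGreen duplicates would still save a third of the wells. As this becomes your main readout, also confirm that the ratio tracks a functional measure, such as contractile force.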